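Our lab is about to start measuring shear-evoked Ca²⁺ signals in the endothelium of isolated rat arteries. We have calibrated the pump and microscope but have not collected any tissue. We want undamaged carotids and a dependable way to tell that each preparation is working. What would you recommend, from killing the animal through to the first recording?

Most people would choose pentobarbital to protect the neck, then check viability with acetylcholine. Yet Pentoject, unlike Euthatal, can almost erase flow responses in washed arteries that still pass that check.

Use rising CO₂ at your approved rate, and confirm death by femoral exsanguination. Test flow alone at 2–2.5 dyn/cm², expecting nearly every cell to respond, and apply 100 nM acetylcholine separately. Evidence on brands is limited, so if a barbiturate is required, check its flow responses against CO₂ in a few animals, and repeat whenever the product changes.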